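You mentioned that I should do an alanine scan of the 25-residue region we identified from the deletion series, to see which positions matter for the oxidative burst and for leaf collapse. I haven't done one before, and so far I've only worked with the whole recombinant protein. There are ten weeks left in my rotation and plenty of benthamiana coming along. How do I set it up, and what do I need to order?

Use synthetic peptides for the burst, but be ready to use His-tagged maltose-binding protein (MBP) fusions for collapse. A free peptide can give a burst without killing, even when the same sequence kills on a carrier. That may not apply to yours, so first test the unmodified 25-mer both ways.

- Order the wild type and a scrambled control now, about 5 mg each at 95% purity. Also get luminol or L-012, horseradish peroxidase, flg22, white 96-well plates, a 4 mm punch and needleless syringes. Book a luminescence reader and practise with your protein.
- Get a His-MBP vector, oligos, nickel resin and desalting columns. Purify and desalt the uncleaved wild-type fusion and an MBP-only control.
- Around week three, test 1 nM to 10 µM in both assays.
- If the peptide gives a burst, order 1 to 2 mg of each single alanine variant, changing existing alanines to glycine. Allow three weeks, and get the quote approved beforehand.
- For the burst, float eight discs per peptide on water overnight. Replace the water with 100 µM luminol, 20 µg/ml peroxidase and peptide near the wild type's half-maximal dose, then read immediately for an hour.
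- For collapse, use peptides if the wild type kills reliably. If only the fusion kills, make fusion variants, conserved positions first, since all 25 could eat up your rotation. Infiltrate six plants per variant at the lowest reliably effective dose and score blind on days two to five.

Include wild type on every plate and leaf, plus negative controls in each run. Repeat three times, retesting inactive variants at tenfold higher concentration.

If neither form kills, scan the burst and test the best few mutations in the whole protein for collapse. If neither does anything, substitute blocks of three to five residues in the protein.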